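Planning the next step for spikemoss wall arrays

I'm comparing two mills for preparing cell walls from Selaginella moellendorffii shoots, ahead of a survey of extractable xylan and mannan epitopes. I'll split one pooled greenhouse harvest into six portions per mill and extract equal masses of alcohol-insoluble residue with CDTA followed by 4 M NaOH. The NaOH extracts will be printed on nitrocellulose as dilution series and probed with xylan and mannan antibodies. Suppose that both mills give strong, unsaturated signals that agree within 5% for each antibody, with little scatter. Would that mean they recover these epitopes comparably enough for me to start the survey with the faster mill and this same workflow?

Your arrays will record antibody binding to material that dissolved in NaOH and stayed on nitrocellulose, whereas you want to know whether the choice of mill changes recovery. Equal signals could conceal unequal recovery if the membrane or detection had reached its ceiling, but unsaturated dilution series that agree along their length answer that. Six portions per mill from one pool also put the replication at the milling step, where it belongs.

The extraction could erase differences too. Strong alkali swells walls and strips acetyl groups, so coarse and fine powders might yield similar extracts, and differences in acetylation would vanish. That would matter if you were claiming identical powders or native epitope structure. Your survey uses the same alkali, however, so a difference that it removes here should be removed there as well. Likewise, polymer left in the pellet falls outside a survey of extractable epitopes.

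Harsher milling might shift some polymer into the CDTA fraction, or shorten chains until they bind the membrane poorly. Either would lower the NaOH signal unless improved extraction happened to compensate, and such compensation would have to hold within 5% for both xylan and mannan. That is unlikely, and the quantity you intend to survey would still agree. Because each antibody is compared separately, a gain in mannan cannot hide a loss of xylan.

The pooled shoots do mix stems and leaves, which may grind differently. But if one mill left the tougher vascular tissue substantially less extractable, I would expect that to appear as a weaker signal in this comparison, which uses the very kind of material you plan to study.

Yes. That result would make me confident that the mills recover these NaOH-extractable xylan and mannan epitopes comparably enough for your purpose. Start the survey with the faster mill and the same workflow.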